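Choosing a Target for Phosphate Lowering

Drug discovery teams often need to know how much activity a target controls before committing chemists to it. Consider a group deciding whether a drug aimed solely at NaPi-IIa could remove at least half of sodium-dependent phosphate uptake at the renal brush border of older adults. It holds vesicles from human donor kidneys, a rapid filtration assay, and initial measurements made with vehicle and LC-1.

Most investigators would begin by taking the percentage inhibited by LC-1 as the ceiling for such a drug, since NaPi-IIa is its published target. That percentage actually represents the whole SLC34 family, because LC-1 inhibits NaPi-IIb and NaPi-IIc as well. In older humans, NaPi-IIa supplies roughly 40% of uptake and its relatives another 20–40%. Combining them can make an inadequate target appear to pass. A pilot in mice would conceal the mistake, as their NaPi-IIb/c contribution is negligible.

The decision requires a selective NaPi-IIa inhibitor, such as BAY-767, tested beside LC-1.

1. Titrate each compound in the vesicles from 1 nM to the solubility limit of 100 µM, since potency in cultured cells may not transfer. Expect the strongest block with 100 µM in the uptake solution.
2. Divide every preparation among vehicle, BAY-767 and LC-1. Assay triplicates in NaCl and in KCl, holding DMSO at 1%.
3. Keep uptake linear by using ten seconds at 25°C and pH 7.4.
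4. Deduct each KCl value from its NaCl partner, yielding V (vehicle), S (BAY-767) and P (LC-1).
5. Compute each donor's shares, grouping by age and sex. NaPi-IIa is 100 × (V − S)/V, NaPi-IIb/c is 100 × (S − P)/V, and non-SLC34 transport is 100 × P/V.
6. Verify that V ≥ S ≥ P within error, and that neither compound alters phosphate uptake in KCl or sodium-dependent leucine uptake.

Compare the first share with the 50% requirement. If only the first two together exceed it, the results favor a broader SLC34 drug.

Close decisions call for inspection of the titration plateaus. Partial block by BAY-767 undervalues the target, cross-inhibition overvalues it, and partial block by LC-1 enlarges the remainder. The assay neither resolves NaPi-IIb from NaPi-IIc nor measures reabsorption in patients. Typical human shares rest on few kidneys, so the group should rely on its own donors.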